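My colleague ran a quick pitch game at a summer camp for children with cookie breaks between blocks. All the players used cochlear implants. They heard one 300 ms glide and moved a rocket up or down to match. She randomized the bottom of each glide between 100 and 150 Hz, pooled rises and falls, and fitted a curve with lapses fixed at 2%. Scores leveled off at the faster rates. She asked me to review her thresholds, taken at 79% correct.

Split the directions before trusting these thresholds. Children partly answer by pitch height despite randomization, so fast falls, which start high, can get called "up". Pooling disguises that as a plateau.

Retest with a reference followed by its copy and reversal in random order, all covering identical frequencies, and ask which differed. Height then favors neither choice. Include rates well above 2.5 octaves/s, a rough expected threshold. Since children also have real plateaus, loosen the lapse prior to 0 ± 30%, and take threshold where the two directions' z-transformed fitted accuracies sum to 0.77.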